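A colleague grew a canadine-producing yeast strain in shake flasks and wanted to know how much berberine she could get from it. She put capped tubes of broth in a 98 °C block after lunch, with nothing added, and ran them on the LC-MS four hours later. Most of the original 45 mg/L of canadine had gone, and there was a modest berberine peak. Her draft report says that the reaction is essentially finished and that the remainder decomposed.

That conclusion is premature. Canadine disappears at the first oxidation step, and much of the missing material probably sits in intermediates that become berberine slowly. Heating for 36 hours can give about four times as much product. She should heat replicate capped tubes for 0, 4, 12, 24, 36 and 48 hours, and report loss only once berberine stops rising beyond replicate error. Her yield is final berberine minus berberine before heating, divided by starting canadine, all molar. She must measure it, since broths give anywhere from roughly a third to 80%.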